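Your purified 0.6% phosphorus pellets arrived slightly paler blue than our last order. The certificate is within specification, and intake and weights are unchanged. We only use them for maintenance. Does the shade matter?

No, a slightly paler blue doesn't matter here, so carry on feeding them. The colour comes from a trace of food dye added to tell diets apart, and it varies a little with mixing, drying and light exposure. It doesn't reflect phosphorus content, and the certificate, steady intake and stable weights all indicate that the diet is fine.

Only routine housekeeping is needed:

- Record the lot number and the date you started it.
- Keep bags sealed, cool, dry and dark, and use them by the expiry date.
- Tell the animal care staff about the shade if you stock a similar-looking diet, so they go by the label.

If you ever notice mould, dampness, a rancid smell or falling intake, set that bag aside and send us the lot number and a photo.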